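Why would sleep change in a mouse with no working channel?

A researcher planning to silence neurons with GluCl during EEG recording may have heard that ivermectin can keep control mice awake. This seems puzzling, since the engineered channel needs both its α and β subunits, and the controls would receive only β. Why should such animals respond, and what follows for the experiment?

Start at 5 mg/kg i.p. and give β-only controls that same dose. They can respond because ivermectin at 10 mg/kg disturbs sleep independently of GluCl, increasing wakefulness at the expense of NREM and REM sleep in male DAT-Cre mice. This does not identify the native target responsible, but it means a vehicle comparison can mistake drug action for silencing. In those mice, 5 mg/kg silences channel-expressing midbrain dopamine neurons without detectably disturbing control sleep over 48 hours. Record controls across the whole analysis period, and subtract their response before crediting the neurons.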